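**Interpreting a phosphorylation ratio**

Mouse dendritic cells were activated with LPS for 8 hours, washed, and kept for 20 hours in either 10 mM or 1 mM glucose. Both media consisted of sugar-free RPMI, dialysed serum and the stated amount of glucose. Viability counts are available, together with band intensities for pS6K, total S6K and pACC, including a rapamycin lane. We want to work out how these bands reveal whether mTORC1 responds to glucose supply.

Band intensity reflects both protein amount and phosphorylation, so R = pS6K / total S6K tracks mTORC1 activity. Glucose shortage strains ATP supply, which activates AMPK, inhibits mTORC1 and lowers R.

That chain breaks when galactose replaces glucose, because respiration then maintains ATP. Here the recipe contains no substitute sugar, so the ordinary comparison is valid.

Calculate R at 1 mM divided by R at 10 mM. Provided viability is comparable, a value reproducibly below one indicates glucose dependence. Increased pACC supports AMPK involvement, and rapamycin marks the floor.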